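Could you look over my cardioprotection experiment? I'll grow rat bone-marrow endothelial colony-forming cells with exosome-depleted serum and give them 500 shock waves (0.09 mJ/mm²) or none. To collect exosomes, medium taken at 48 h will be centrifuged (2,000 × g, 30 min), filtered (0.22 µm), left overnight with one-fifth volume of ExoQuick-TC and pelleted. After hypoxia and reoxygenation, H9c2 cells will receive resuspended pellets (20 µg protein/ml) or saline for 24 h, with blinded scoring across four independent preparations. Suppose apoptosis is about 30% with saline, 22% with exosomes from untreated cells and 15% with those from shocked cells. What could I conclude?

Polymer precipitation of this kind was designed for conditioned culture medium. Because it is unselective, it relies on the cells being mostly intact, on large debris being removed first, and on the medium contributing few vesicles of its own. The question is whether shocked endothelial cultures meet those conditions.

If shock waves ruptured many cells, endoplasmic reticulum and other membrane fragments could enter the pellet. However, 500 pulses at 0.09 mJ/mm² is a low-energy treatment that cultured endothelial cells generally tolerate well. The spin and filter remove dead cells, apoptotic bodies and larger fragments. Small fragments could pass, but to explain the result they would have to form a substantial part of the shocked preparation and also be protective. Extensive lysis is unlikely at this dose, so debris is a weak explanation. Donor-cell viability and a calnexin blot alongside CD63 and TSG101 would document this during ordinary characterization.

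Serum depletion deals with most background vesicles, although some soluble protein and polymer will still reach the pellet. These could contribute to the difference from saline. Both preparations share the same medium, precipitation and protein dose, however, so this background is unlikely to produce the further fall from 22% to 15%. It mainly limits the description of the material to exosome-enriched.

Provided the differences hold across the four preparations, the supported conclusion is that exosome-enriched material from these cells reduces H9c2 apoptosis after hypoxia and reoxygenation, and that shock-wave treatment makes it more protective per microgram of protein. Apoptosis falls by about 8 percentage points with the untreated-cell preparation and by 15, or half, with the shocked-cell preparation. Assigning the activity to a particular vesicle class or cargo would require further purification, and protection of an intact heart remains a separate question.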